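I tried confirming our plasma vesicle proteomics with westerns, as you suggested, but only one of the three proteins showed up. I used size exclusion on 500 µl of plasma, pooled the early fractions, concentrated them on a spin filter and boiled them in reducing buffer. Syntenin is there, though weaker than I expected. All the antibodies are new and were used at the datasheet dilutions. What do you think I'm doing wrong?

My best bet is the reducing buffer, if the missing two are tetraspanins such as CD9, CD63 or CD81. Many antibodies against these need intact disulfides. Rerun without DTT or mercaptoethanol, heating at 70°C for ten minutes, and expect CD63 to smear around 30 to 60 kDa.

Include platelet or cell lysate known to contain the targets. If that's blank too, try more antibody or another clone. If only your vesicles are blank, you probably need more material, which would also fit the weak syntenin.

Spin filters can lose plenty, so use regenerated cellulose and rinse the membrane with lysis buffer to recover what sticks. If signals stay weak, blot individual fractions to check you're pooling the peak, and combine runs from 1 to 2 ml of plasma.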